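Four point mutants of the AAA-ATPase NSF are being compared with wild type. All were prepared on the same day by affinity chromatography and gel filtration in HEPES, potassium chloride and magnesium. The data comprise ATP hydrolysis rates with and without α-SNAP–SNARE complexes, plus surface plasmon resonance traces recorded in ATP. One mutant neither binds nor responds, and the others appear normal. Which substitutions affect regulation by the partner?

Each measurement is made on a protein that has spent hours in purification buffer. Write its result as Y(v, c), where v is the variant and c is the purification condition. The difference from wild type is then

D(c) = Y(mutant, c) − Y(wild type, c).

Subtraction removes a purification effect only if both proteins experience it equally. AAA-ATPase variants can respond differently to missing nucleotide, so D may be large in one condition and near zero in another. Brief exposure to ATP need not remove this dependence, and two assays on one stock share it. To detect it, you must vary c.

1. Split the cells for all five proteins before lysis. Purify one portion without added nucleotide and the other with 1 mM ADP at every stage, including gel filtration. Hold magnesium and everything else constant.
2. Record both yields, using a dye assay because ADP contributes ultraviolet absorbance. Improvement with ADP is a warning, although good yield does not clear a variant.
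3. Calculate free ADP carryover as buffer concentration divided by dilution factor. A twentyfold dilution gives 50 µM. Bring all assays to the same level so that direct inhibition cannot masquerade as history.
4. Report basal specific activity, activity with saturating partner, and stimulated divided by basal activity. A larger denominator alone lowers this ratio.
5. Measure binding with equal ATP in sample and running buffer. Follow dissociation, since an unstimulated mutant might bind without releasing.
6. Estimate D in each condition from independent preparations.

A defect present in both is more safely assigned to the substitution. Otherwise, report each result with its condition. Check against cellular function, and examine folding, assembly and bound nucleotide before offering a mechanism.

Support comes from one enzyme at one ADP concentration, so begin with an NSF pilot. ADP can also reduce yield or binding, and neither preparation is known to be more physiological.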